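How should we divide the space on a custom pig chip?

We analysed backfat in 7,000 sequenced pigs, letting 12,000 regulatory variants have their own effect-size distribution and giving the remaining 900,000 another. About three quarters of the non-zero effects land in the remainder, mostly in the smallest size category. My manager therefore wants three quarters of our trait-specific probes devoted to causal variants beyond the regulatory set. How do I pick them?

Check that fraction before spending probes on it. A small effect is hard to locate, and your remainder offers many substitutes in linkage disequilibrium (LD) with regulatory variants. A BayesRC-type fit can put most of its effects outside a perfect annotation. It can also leak very little, so your outside effects could be real.

Simulate backfat using your 7,000 pigs' genotypes, your heritability and the same classes. Begin with exclusively regulatory causal variants, then shift, say, 25%, 50% and 75% outside. Refit several replicates of each and keep every scenario that reproduces your counts by class and component.

If the exclusively regulatory scenario survives, the counts do not justify your manager's allocation, although they do not prove the set complete. If only scenarios with substantial outside signal survive, broader coverage has support.

To choose outside probes, sum inclusion probabilities in windows of about 50 kb, and favour well-supported large effects in weak LD with the regulatory set. Compare candidate panels by prediction accuracy in held-out pigs before ordering.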